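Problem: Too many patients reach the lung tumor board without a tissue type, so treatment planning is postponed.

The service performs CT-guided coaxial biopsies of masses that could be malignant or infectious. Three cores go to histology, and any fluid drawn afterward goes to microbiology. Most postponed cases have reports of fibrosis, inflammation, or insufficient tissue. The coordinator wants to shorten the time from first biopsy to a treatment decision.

Likely cause: Only the cores are examined for cancer. When they miss, any tumor cells in the aspirate are lost to culture, and the patient waits for another biopsy. Faster scheduling cannot recover those cells.

Fix:

1. After coring, remove the gun, attach a 10 mL syringe to the introducer, and aspirate before withdrawing. Try this even after failed coring if the patient is stable.
2. Keep sterile, unfixed portions for culture and, where plausible, tuberculosis PCR. Agree on minimum volumes with both laboratories.
3. Put the remainder in formalin for a paraffin cell block, however good the cores look. It can also support immunohistochemistry for tumor typing.
4. Accept malignancy in either specimen as positive. Keep investigating suspicious masses if both are negative.

A cell block alone finds fewer cancers than cores, but it finds different ones, so adding it may roughly halve the misses.

Verification: The evidence is retrospective and from one center. Once final diagnoses are established, divide the cancers found only by cell block by all confirmed cancers to measure your own gain.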